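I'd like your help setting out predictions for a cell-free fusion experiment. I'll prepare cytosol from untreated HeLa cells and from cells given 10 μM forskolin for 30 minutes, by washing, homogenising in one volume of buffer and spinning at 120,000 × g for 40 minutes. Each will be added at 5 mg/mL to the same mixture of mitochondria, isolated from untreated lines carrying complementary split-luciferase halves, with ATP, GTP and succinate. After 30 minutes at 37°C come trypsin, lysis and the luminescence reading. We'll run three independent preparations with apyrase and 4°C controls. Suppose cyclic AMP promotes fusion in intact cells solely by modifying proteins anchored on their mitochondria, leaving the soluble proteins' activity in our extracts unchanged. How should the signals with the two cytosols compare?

Under your assumption, the modifications that promote fusion sit on the treated cells' mitochondria, which are discarded when you spin at 120,000 × g. The reporter mitochondria come from untreated cells, and both cytosols supply the same soluble activity at the same protein concentration.

Could carried-over forskolin recreate the effect in the tube? It would need to reach an effective concentration and find its target. Washing removes most of the 10 μM dose, homogenisation dilutes the remainder, and much of this lipophilic drug will leave with the membranes. The spin also removes the forskolin-responsive adenylyl cyclases, while soluble adenylyl cyclase is insensitive to it. The residue, probably submicromolar, is unlikely to do much through stray plasma membrane in the mitochondrial preparation, or directly to the mitochondria or luciferase.

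The two cytosols should therefore give essentially the same luminescence, with a treated-to-untreated ratio near one across the three preparations, and with the apyrase and 4°C controls near background for both.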